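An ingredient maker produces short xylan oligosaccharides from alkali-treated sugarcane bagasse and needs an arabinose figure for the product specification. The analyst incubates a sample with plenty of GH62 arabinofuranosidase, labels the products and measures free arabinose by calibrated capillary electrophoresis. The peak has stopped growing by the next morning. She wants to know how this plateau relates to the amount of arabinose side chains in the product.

The usual calculation equates the plateau with total arabinose, but it counts only what GH62 can reach. Divide single, uncapped arabinoses into I, those with bare neighbouring xyloses, and C, those whose neighbouring xylose bears arabinose or glucuronic acid. Where crowding blocks GH62, even prolonged digestion yields only about I. GH51 tolerates such neighbours and yields about I + C. Digest separate, equal aliquots and subtract:

C ≈ GH51 release − GH62 release.

Capped residues escape both counts. Support is qualitative and varies between laboratories, so test both assumptions with known isolated and crowded substrates.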